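Sonication is meant to break a biofilm into single bacteria for counting. Xylitol can toughen Streptococcus mutans biofilms, probably through an adhesive surface protein, so that clumps survive. Since a clump founds one colony, the treatment is expected to look more lethal than it is.

Spontaneous blips of voltage in fly muscle are meant to reveal the effect of one vesicle of transmitter. At hyperexcitable synapses they are oversized, probably because vesicles release together. Dividing a stimulated response by their average then gives too few vesicles.

In each case a bundle passes for a unit.

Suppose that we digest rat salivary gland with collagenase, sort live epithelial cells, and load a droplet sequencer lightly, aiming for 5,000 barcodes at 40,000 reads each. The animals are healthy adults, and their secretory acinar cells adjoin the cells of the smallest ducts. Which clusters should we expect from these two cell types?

The method needs joined things to come apart, and any that don't will be read as one unusually rich individual.

| Case | Assumed unit | Possible reality | Error |
|---|---|---|---|
| Biofilm | Colony founder | Clump | Too few survivors |
| Synapse | Blip | Several vesicles | Too much signal per vesicle |
| Gland | Barcode | Acinar and duct pair | Extra RNA and two identities |

Expect two clusters, and possibly a third that resembles a shared progenitor. This is only a suspicion for salivary gland, but doublet estimates in other epithelia approach 30% even after sorting, probably because neighbors stay attached. Light loading reduces only chance pairings.

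Sonication can be lengthened and recalibrated, whereas the working remedy here is computational. Treat a mixed cluster as suspected doublets. Within each sample, average the parents' mean normalized profiles, and look for a correlation with the cluster of at least 0.99, better than either parent gives. If it also has higher transcript and gene counts, no markers of its own and concentrated DoubletFinder calls, remove it and report it as putative doublets.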